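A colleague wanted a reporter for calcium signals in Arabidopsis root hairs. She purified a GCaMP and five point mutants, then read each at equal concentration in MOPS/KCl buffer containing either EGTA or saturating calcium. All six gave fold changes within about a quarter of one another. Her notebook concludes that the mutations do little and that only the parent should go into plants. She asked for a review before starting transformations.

Repeat both readings with about 1 mM free Mg²⁺, allowing for chelation, and rank the proteins by saturated divided by calcium-free fluorescence. Cytosol contains magnesium, which this buffer lacks. It can brighten calcium-free GCaMP severalfold while leaving the saturated signal alone, and one substitution can greatly change that sensitivity. These apparently equivalent proteins could therefore perform very differently in roots, so keep all five mutants for now. The effect is documented for only a few related sensors, so confirm the leaders alongside the parent in root hairs.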